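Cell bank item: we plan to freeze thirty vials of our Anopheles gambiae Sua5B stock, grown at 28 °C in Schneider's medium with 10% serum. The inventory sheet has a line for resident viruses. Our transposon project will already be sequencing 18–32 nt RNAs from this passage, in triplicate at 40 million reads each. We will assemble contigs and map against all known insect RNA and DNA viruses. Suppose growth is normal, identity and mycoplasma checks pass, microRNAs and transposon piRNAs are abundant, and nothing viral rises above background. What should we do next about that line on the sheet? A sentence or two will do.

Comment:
We want to know whether these cells carry a virus, but we will be counting short RNAs. For a resident to show up, it has to make RNA, that RNA has to be cut into pieces of 18–32 nt, and the pieces have to resemble something in our references. Depth hardly worries us, with 120 million reads from the very passage being frozen. A wholly unfamiliar virus could escape recognition, but assembling contigs helps with relatives of known ones, and no inventory entry promises more.

The cutting step deserves more thought. Abundant microRNAs and piRNAs show that the libraries are good, though neither depends on Dicer-2, which makes antiviral siRNAs. Still, we have no particular reason to think that enzyme is defective here, and a replicating RNA virus supplies double-stranded substrate as part of its life cycle. We would take silence as reasonable evidence against those viruses.

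That argument is much weaker for a small DNA virus. A densovirus copies its single-stranded genome in the nucleus with no double-stranded RNA intermediate, so its small RNA yield depends on transcript overlap, folding or entry into the piRNA pathway. It may be visible, but genome copies could also be plentiful while reads stay near background, and including DNA viruses in the database does nothing to fix that. This matters for our stock because Sua5B is a line known to harbour Anopheles gambiae densovirus, which persists without obvious harm to the cells. Normal growth therefore gives us no reassurance, and thirty vials marked virus-free could end up being handled beside uninfected mosquito lines.

We can't say that our stock is infected, but we think the risk is substantial even after clean sequencing. We'll freeze as planned and run one densovirus-specific PCR on DNA from this passage, with positive and no-template controls, before completing the line. Meanwhile it should read, "No viruses detected by small RNA sequencing; densovirus not excluded, PCR pending."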